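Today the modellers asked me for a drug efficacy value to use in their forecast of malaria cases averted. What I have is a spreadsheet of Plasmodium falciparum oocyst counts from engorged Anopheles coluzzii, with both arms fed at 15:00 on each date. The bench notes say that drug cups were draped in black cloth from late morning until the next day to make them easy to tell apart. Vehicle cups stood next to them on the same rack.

That cloth worries me. Darkness around feeding raises oocyst prevalence and intensity, even with the same hour and comparable meals. Here it favours infection in the drug arm, so I would probably understate efficacy and the cases averted. Cloth and drug coincide completely, which leaves me nothing to adjust with. I'll request new feeds with both arms dark for three hours before, under foil during, and in opaque boxes for about 18 hours after the meal, followed by normal 12:12 lighting. Until then, I'll tell the modellers that the value is unreliable.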